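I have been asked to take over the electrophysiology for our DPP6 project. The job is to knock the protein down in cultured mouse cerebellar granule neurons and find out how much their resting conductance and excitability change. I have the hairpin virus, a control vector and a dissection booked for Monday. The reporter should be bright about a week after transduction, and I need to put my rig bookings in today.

I should book days 14–18, counted from plating, and plan everything backwards from there. The first bright cells will be tempting, but at 8–10 days they are still changing electrically. The knockdown's effect on conductance is much larger once they settle, at around two weeks.

Could same-day controls rescue an earlier start? They would handle drift, but I would still be measuring a difference that had only partly appeared. Dividing by capacitance would not bring it back either.

So I need a feeding schedule, spare coverslips and another dissection in case I run short. Since this culture protocol is new to me, I will pilot both groups around days 10, 14 and 18 before fixing the window. I want controls that fire repetitively without sodium channel blockers, with resting potential and input resistance level across days. Then I will alternate groups, taking G = ΔI/ΔV near rest along with capacitance, resting potential and threshold current.

The evidence for waiting is only qualitative, and longer hairpin exposure could contribute alongside maturation, so I won't claim to know which matters more.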